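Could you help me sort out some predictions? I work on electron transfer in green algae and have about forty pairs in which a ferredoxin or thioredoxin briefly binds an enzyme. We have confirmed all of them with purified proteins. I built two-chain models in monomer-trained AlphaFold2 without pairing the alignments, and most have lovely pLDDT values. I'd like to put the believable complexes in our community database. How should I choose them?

Wrongly docked chains usually still fold well but often scarcely touch, so choose by interface energy. Even interface pLDDT comes close to it only for very accurate poses. Clear clashes with Rosetta FastRelax, keeping backbone and side chains constrained to their original coordinates and ramping off. Then get the cross-interface binding energy from InterfaceAnalyzer using REF15. Shortlist anything at roughly −16 Rosetta units or below, even with so-so confidence. Other groups have had mixed success, so before depositing, check on solved redox complexes that energy wins and that this cutoff suits their interfaces.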